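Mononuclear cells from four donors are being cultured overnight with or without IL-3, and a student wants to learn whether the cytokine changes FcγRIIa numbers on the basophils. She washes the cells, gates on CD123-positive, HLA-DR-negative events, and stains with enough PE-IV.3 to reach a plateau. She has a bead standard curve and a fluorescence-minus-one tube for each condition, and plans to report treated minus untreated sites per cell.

Cover FcγRIIb in every measurement tube, treated and untreated, before adding IV.3. The reason follows from what the subtraction contains.

At saturation, IV.3 occupies FcγRIIa plus a fraction f of FcγRIIb. After bead conversion and background subtraction, each count is N = IIa + f × IIb. If f is similar in both conditions, then

ΔN = ΔIIa + f × ΔIIb.

Resting basophils carry about ten times more IIb than IIa. With an illustrative f of 0.1, a 50% rise in IIb would mimic roughly a 50% rise in true IIa. A single pilot check cannot correct this, because IIb may change with donor and treatment. Only driving f toward zero in each tube gives ΔN ≈ ΔIIa.

To do so, chill the cells in azide buffer, add a validated Fc block, and incubate with unlabeled 2B6 N297Q at 10 µg/mL for about 15 minutes. Add IV.3 and gating antibodies without washing, stain for about 20 minutes, and wash cold.

This cross-reaction is not seen equally everywhere, so run unblocked aliquots too. Blocking should take B cells to near background without dimming monocytes, and the drop on basophils estimates the error avoided.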